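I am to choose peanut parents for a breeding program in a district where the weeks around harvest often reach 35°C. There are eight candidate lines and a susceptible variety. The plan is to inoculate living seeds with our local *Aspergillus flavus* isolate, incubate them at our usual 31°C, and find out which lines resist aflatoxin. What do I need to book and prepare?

Most people would run the usual assay and keep the cleanest lines. But that would only tell me about 31°C. Maize that resists there can carry as much aflatoxin as a susceptible landrace at 35°C, while spores stay sparse. That is known for just one accession with one isolate, and whether peanuts do it is something I will have to check.

So I need two incubators, at 31°C and 35°C. Each gets three flasks of intact living seeds per line, plus three of the susceptible variety. I will keep our peanut protocol's moisture, inoculum and duration the same in both, since the maize settings may not transfer. I must also book toxin analysis for all 54 flasks, because spore counts could miss a failure.

I can't yet say that this picks better parents for the field, but a second set of flasks is affordable. I will set aside any line whose toxin climbs far above its own 31°C value toward the susceptible variety's, and advance those that stay low at 35°C while that variety stays high.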